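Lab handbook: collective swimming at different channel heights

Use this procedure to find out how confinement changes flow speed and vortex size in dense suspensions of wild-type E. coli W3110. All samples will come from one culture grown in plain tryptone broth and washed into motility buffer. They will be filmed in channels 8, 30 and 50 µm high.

1. Keep the wild type. Extra clumping is a concern when cephalexin is used to lengthen cells, which is when we start with the Antigen 43 deletion, Δflu. These cells receive no drug, and deletion makes little difference to their collective motion.
2. Harvest at OD600 0.7 after growth at 34 °C, so that different days are comparable.
3. Load every channel at the same volume fraction, because density also affects flow.
4. Film at the same interval after loading to keep sample age equal, and compare the heights directly.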